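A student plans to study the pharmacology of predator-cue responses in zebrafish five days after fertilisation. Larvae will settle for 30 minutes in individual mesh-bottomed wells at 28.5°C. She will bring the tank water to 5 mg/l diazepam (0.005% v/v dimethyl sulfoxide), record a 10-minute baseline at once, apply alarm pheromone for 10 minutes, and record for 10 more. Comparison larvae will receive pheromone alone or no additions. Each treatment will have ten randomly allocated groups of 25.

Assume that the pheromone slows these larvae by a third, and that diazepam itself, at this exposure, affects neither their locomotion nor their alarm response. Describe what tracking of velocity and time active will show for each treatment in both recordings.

The straightforward expectation is that all three treatments will have similar velocity and time active at baseline. In the second recording, larvae given pheromone alone will fall to about two-thirds of their baseline velocity, and those given diazepam plus pheromone will fall equally. Untreated larvae will stay near baseline. Because larvae swim in short bouts separated by pauses, time active will probably also fall in both pheromone treatments, although not necessarily by a third.

Only the diazepam larvae receive dimethyl sulfoxide, so any effect of the solvent on swimming could be mistaken for an effect of the drug. For that to happen, it would have to alter behaviour within 30 minutes at 0.005% v/v, which is 50 µl per litre, or roughly 0.7 mM. This is twenty times below the 0.1% routinely used as a vehicle for larvae, and roughly a hundred times below the levels at which locomotor effects usually become a concern. It is too little to produce an appreciable difference here. Random allocation and ten groups per treatment should also keep chance differences small relative to a one-third slowing.

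The straightforward expectation therefore holds. The baselines will match, untreated larvae will change little, and both pheromone treatments will slow by about a third, with any reduction in time active being the same with or without diazepam.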